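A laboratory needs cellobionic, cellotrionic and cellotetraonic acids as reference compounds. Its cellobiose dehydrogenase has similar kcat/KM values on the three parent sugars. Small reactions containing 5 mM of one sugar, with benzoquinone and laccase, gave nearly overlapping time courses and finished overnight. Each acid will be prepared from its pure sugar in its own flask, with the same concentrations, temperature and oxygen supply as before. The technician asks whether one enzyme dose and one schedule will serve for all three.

Start from how the enzyme divides its time. At a fixed acceptor level, sugar A is oxidized at vA = (kcat/KM)A[A][E], where [E] is free enzyme. Every sugar present occupies some enzyme, so

[E] = [E]total/(1 + [A]/KM,A + [B]/KM,B + ...).

Sugars sharing a vessel see the same [E]. Dividing their rates and integrating gives

ln(1 − fA)/ln(1 − fB) = (kcat/KM)A/(kcat/KM)B,

where f is the fraction converted. In a mixture, this equality needs testing by following every sugar and acid, because longer chains can take a larger share than separate assays suggest.

Here, however, each flask holds one sugar. With [B] equal to zero, there is no competitor to favor, and the rate reduces to

v = kcat[E]total[A]/(KM + [A]).

The small reactions already followed exactly this case under the intended conditions, including any slowing by each sugar's own product. Their time courses are therefore the right guide. Use the same enzyme concentrations in all three flasks, incubate overnight, and confirm completion as usual before collecting the acids.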